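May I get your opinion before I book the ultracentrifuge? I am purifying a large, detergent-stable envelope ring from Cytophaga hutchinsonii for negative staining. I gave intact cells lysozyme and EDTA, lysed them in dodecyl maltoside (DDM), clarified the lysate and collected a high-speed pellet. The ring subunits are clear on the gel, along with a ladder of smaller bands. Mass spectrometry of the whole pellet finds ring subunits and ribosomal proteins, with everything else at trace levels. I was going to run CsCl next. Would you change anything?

Run the CsCl gradient as you planned. Resuspend the pellet in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA, add CsCl to 30% (w/v), and spin at about 215,000 × g for 17 hours in a small swinging-bucket rotor. RNA-rich ribosomal material is much denser than a protein and detergent complex, so it should move well below your rings.

Giving lysozyme only to intact cells can be a problem when it leaves wall fragments that seem to hold OmpA-like proteins in large particles. The sign is a pellet rich in peptidoglycan-binding proteins, and the response is to digest that pellet and spin again. Your mass spectrometry shows that the only substantial contaminants are ribosomal. Another digestion would cost material and warm the sample for little gain, so keep your current order.

Afterwards, dilute each fraction in buffer with 500 mM NaCl and 0.5% DDM, then pellet and resuspend it to remove the CsCl. Choose fractions by gel and negative stain, and confirm the identity of their main bands.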